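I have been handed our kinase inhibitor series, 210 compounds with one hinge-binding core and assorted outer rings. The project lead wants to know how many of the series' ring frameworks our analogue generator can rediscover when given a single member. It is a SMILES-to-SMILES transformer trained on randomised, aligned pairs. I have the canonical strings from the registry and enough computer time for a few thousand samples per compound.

What will the model read first? With that training, it probably copies early atoms and edits later ones. Registry strings often start in a substituent, so I would be protecting the wrong part. I'll shuffle atom numbering, write non-canonical SMILES, and keep one string per compound whose opening atoms match the core. Merely starting on a core atom won't do, since the path can wander off. I'll also force those opening tokens during decoding, leaving attachment positions open. Recall could rise severalfold, but evidence is thin, so I'll first compare against canonical inputs on a subset.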